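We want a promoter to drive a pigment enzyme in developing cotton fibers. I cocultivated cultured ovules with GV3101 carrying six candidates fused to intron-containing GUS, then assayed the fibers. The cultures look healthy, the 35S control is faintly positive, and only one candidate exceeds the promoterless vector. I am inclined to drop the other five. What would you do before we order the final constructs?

Retest in LBA4404 before discarding any candidate. When even 35S is faint, poor delivery can hide a useful promoter. In cotton cotyledons, GV3101 yields around a tenth of the LBA4404 signal, and EHA105 around a quarter. LBA4404 also appears stronger than GV3101 in fibers, but evidence is sparse, so check all three with your 35S construct.

Alongside GUS, measure GhWRKY40 relative to GhUBQ7 in inoculated and uninoculated cultures, using 2^(−ΔΔCt). Both LBA4404 and Silwet L-77 increase wound-responsive transcription and could flatter a defense-responsive candidate. If that interferes, try EHA105 with 0.01% Tween 20, confirming that ovules tolerate it.

Next, sample a weak candidate after three, four and five days, and choose the clearest separation from background in healthy fibers. Run all six in your chosen strain, using at least three independent cultures each. Express activity as 4-MU per minute per milligram of protein, minus the promoterless value in that strain. Drop candidates only if they remain negative when 35S is strong.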